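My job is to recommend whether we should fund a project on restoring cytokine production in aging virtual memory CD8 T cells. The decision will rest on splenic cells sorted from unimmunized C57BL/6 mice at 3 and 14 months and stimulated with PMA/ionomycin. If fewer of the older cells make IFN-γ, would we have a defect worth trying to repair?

The obvious move is to compare IFN-γ across the whole sorted gate. But that gate includes Ly49+ cells whose abundance changes differently with age, and freshly isolated Ly49+ Helios+ cells make no IFN-γ under this stimulus. A shifting mixture could mimic a defect. Since labs report differing results, I'll pilot a few mice per age, comparing responses with and without Ly49+ cells. If they're rare and make little difference, the pooled assay can decide. Otherwise, I'll report both fractions and the total, and recommend funding only if a deficit persists within comparable cells.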